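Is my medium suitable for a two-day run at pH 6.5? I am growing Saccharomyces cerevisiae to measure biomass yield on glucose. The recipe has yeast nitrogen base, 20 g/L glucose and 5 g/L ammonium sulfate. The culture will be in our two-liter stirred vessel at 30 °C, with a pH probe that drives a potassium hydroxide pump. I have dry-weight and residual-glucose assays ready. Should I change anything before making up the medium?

You can keep that recipe. Ammonium becomes a problem in flasks or plates where nobody can titrate, because its consumption drives the medium down toward pH 3.4. Strong buffering near neutrality can then delay growth, and switching wholly to urea can slow it too. For those cultures, you would use 2.5 g/L each of ammonium sulfate and urea with very dilute citrate-phosphate.

Your probe and base pump remove that difficulty. The acid is neutralized as it appears, so neither a second nitrogen source nor extra buffer is needed. Active control should also hold the target more closely than a lightly buffered medium would.

Calibrate the probe, set the controller to 6.5, fill the base reservoir and inoculate as usual. Check an occasional sample on a bench meter to catch probe drift. Record the volumes of base added and samples removed so that you can correct your totals. Then calculate yield as grams of dry biomass formed divided by grams of glucose consumed.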